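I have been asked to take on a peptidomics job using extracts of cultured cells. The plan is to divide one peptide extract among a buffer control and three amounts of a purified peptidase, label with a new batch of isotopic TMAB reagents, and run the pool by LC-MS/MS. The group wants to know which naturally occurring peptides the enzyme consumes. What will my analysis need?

I should quantify only peptides free of Cys, Tyr and His, discarding even the unmodified forms of the rest. Peptides with those residues are known from bench work to wander between TMAB channels without regard to dose, which can make them look consumed. That experience comes from a tryptic library treated with carboxypeptidase D and labeled at pH 9.5. My extract and batch may be unaffected, but I'll keep the filter as a precaution. It is workable, if not an established gain over using everything.

I'll shuffle tags between replicates, count the discarded peptides, and calculate 1 − (enzyme channel / buffer channel) for those left, expecting the largest losses with the most enzyme.

Should the group need an excluded peptide, I would label identical enzyme-free aliquots with each tag and pool them. I would search that pool and an unlabeled aliquot for iodinated Tyr and His and cyanylated Cys, readmitting the peptide only with equal channels and negligible side products.

For this general survey, I'll deliver the filtered list and describe preferences for those residues as untested.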